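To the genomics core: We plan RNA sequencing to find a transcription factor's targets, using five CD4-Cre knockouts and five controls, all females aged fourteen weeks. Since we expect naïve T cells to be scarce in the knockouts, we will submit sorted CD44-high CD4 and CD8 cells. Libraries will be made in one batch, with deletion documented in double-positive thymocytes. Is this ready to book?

Thank you for the details. You are choosing the cells that best withstand the knockout, while verifying it in their precursors. Where losing a gene is a disadvantage, the cells that do best may simply be those that never lost it.

Even with thymic deletion above 99%, a shortage of T cells can drive the remainder to expand and turn CD44-high. Your gate would collect them. We could end up sequencing two essentially wild-type groups, missing real targets and mistaking the effects of that expansion for regulation by your factor.

Please add a genotyping sort before booking. Undeleted cells are the first suspect when CD44-high cells outlast naïve ones, in either lineage, even in young mice with normal CD44-high frequencies. Collect naïve, CD62L−CD44+ and CD62L+CD44+ fractions of both CD4 and CD8 cells, and run genomic PCR for floxed and deleted alleles, followed by qPCR wherever both bands appear. An undeleted fraction indicates that mutants failed to hold their place, and cannot describe mutant memory cells. Send us only subsets with confirmed deletion, pooling young mice if necessary, with matching control subsets.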